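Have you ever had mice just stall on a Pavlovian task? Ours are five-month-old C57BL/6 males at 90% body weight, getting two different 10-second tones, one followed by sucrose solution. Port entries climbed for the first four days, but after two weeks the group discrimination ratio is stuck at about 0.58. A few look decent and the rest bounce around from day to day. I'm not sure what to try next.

My best bet is generalization between the tones, a common cause of this plateau. Replace the unrewarded one with white noise or a clicker for five to seven sessions, and counterbalance cues in the next cohort.

First, compare each tone with the ten seconds before it, excluding entries after sucrose arrives. If both exceed baseline, that fits generalization. If baseline is just as high, they're checking indiscriminately, so use variable intertrial intervals averaging about two minutes. If responding is low and sucrose gets left, check delivery and consider 85% weight, protocol permitting. Score each mouse's time in the port and first-entry latency too, since entries miss mice that sit and wait or just arrive sooner. If either separates the tones, the plateau may only reflect response style.

C57BL/6 mice are already losing high-frequency hearing at five months, so keep the remaining tone around 4 to 10 kHz and 75 dB.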